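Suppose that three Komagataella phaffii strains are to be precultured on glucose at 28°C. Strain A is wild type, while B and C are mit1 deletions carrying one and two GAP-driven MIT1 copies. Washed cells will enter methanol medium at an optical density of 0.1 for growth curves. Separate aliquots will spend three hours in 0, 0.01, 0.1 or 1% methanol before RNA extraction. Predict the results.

Begin by noticing that a regulator normally produced in response to a signal is now produced without reference to it. Two properties are at stake: how much is available when the signal arrives, and how that amount varies with signal strength. Adding gene copies can raise the first, but doesn't reconnect the second.

In A, methanol drives MIT1 expression steeply upward. In B and C, supply can instead fall after the shift. Someone who labels these strains overexpressers could therefore conclude, wrongly, that their defects come from too much Mit1.

One GAP-driven copy is too little. Strain B will have lower AOX1 and DAS transcripts, grow more slowly and clear formaldehyde later. How many copies suffice cannot be deduced, but in this species two restore growth. Strain C will nevertheless lack the normal concentration response seen in A, whose target transcripts peak near 0.1% methanol. To qualify a replacement strain, add a native-promoter complement, compare MIT1 transcripts hourly for four hours after the shift, and assay formaldehyde alongside growth. Accept the lowest dosage that matches control growth and clearance, and retain the native promoter for work on concentration sensing.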